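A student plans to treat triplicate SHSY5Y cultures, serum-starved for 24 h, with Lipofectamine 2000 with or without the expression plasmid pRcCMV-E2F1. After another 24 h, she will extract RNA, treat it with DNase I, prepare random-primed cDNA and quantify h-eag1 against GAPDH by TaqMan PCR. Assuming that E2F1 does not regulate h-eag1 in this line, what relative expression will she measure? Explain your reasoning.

Both groups undergo starvation and receive Lipofectamine, so I expect those effects largely to cancel. Only one receives DNA and overproduces a protein, however, and I should consider whether that alone could raise h-eag1. DNA-lipid complexes can cause more stress than lipid alone, and an abundant transcription factor can compete for cofactors. To imitate convincing activation, these effects would have to shift h-eag1 relative to GAPDH by roughly twofold, or a full PCR cycle. I see no particular reason to expect that. The gene is not a typical DNA-sensing response gene, and broad changes in RNA output mostly disappear on normalisation. A small drift is more plausible.

I also wonder about E2F1 pushing starved cells into the cell cycle or towards apoptosis. Since h-eag1 expression can vary with the cycle, this would matter when deciding whether an increase reflected direct promoter binding. But an increase driven that way would still be indirect regulation by E2F1, which I take the assumption to exclude. GAPDH could move independently, although it would have to halve across the whole culture, including untransfected cells, to create a twofold rise. That seems unlikely within 24 hours unless toxicity is substantial.

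Plasmid carry-over is no real concern, because the plasmid encodes E2F1 and contains neither assay's target. DNase treatment also limits any genomic contribution.

I therefore expect her to measure a relative h-eag1 expression of about 1. The difference between the h-eag1 and GAPDH Ct values should be similar in both groups, giving a ΔΔCt near zero, with ordinary experimental scatter. If she did see a clear increase, an empty pRcCMV vector and a DNA-binding-defective E2F1 would help establish its cause, but their absence does not change my prediction.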